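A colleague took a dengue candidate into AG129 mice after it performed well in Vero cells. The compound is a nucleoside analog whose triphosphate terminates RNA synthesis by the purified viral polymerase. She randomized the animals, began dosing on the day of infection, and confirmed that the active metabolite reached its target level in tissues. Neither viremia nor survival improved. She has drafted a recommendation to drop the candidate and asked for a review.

The recommendation is sound. A negative result in AG129 mice deserves a second look when the drug works through the host, since the animals lack type I and II interferon receptors and such a drug may quietly rely on them. In that circumstance, we would postpone the decision until the drug had been compared in AG129 and wild-type macrophages.

Her compound stops the viral polymerase itself, and chain termination requires no interferon signal. Its activity in Vero cells, which make no type I interferon, fits that mechanism. The missing receptors give us no reason to discount her result or to order the macrophage comparison.

She should finish the usual analysis. That means comparing survival by log-rank test, estimating the difference in mean log10 viremia with a confidence interval, and checking that the interval excludes the benefit the project required. She should attach the metabolite measurements, because poor conversion to the triphosphate is a common reason for nucleosides to fail. With those in the report, the candidate can be dropped.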